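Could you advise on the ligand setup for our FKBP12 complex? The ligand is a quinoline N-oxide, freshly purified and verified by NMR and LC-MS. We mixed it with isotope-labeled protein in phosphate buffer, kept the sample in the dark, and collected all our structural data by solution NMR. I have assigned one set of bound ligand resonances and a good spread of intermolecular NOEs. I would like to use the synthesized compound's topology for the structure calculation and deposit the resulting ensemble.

NOEs arise when nearby protons exchange magnetization after radiofrequency pulses. Those pulses do not drive photochemistry, and that matters for your choice of topology.

The identity of a quinoline N-oxide needs a second look after exposure to light or a synchrotron beam. Light can move its oxygen onto a ring carbon, and limited evidence suggests X-rays can too. For a crystal structure, I would therefore locate the oxygen in an omit map however clean the stock was. Your sample stayed dark and was measured only by NMR, so neither trigger was present. Use the synthesized connectivity and proceed normally.

1. Generate the N-oxide topology and parameters, checking that the program handles the formal charges on nitrogen and oxygen correctly.

2. Convert the assigned NOEs to distance bounds, allowing for spin diffusion and ambiguous assignments.

3. Calculate an ensemble from varied starting poses, then examine persistent violations and check that the ligand orientation converges.

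4. Deposit the coordinates, shifts and restraints, with the ligand defined as the N-oxide you supplied.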